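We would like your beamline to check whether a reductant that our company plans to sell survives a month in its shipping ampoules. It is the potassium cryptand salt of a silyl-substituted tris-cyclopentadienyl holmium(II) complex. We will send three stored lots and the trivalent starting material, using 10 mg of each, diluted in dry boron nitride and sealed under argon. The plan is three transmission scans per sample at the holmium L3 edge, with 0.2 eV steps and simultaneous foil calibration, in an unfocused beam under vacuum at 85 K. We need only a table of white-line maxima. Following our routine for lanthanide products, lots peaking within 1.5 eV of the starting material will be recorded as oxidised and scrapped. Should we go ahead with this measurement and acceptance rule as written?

Let's start with whether we would get good spectra. Transmission on 10 mg in boron nitride is reasonable, and 0.2 eV steps with simultaneous calibration should resolve a 1.5 eV shift. Argon sealing limits oxidation during handling, while the cold sample and unfocused beam limit damage, which three scans would help reveal.

So we can locate the maxima, but would intact material fall outside the rejection window? For samarium, europium and ytterbium, the divalent white line lies roughly 7 to 8 eV below the trivalent one. That large shift arises because the added electron enters the compact 4f shell and strongly screens the core. The rule therefore depends on where the electron goes.

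Here we have three cyclopentadienyl ligands in a trigonal arrangement, which leaves a low-lying 5d orbital along the threefold axis. For holmium in this environment, we expect the divalent ion to be 4f¹⁰5d¹ rather than 4f¹¹. The starting material is also 4f¹⁰, and a diffuse 5d electron screens much less effectively. A perfectly good lot could therefore peak within about 1 eV of it. We could produce a reproducible table and scrap all three lots for no reason.

Could we just tighten the threshold? We have no fresh divalent sample to set it against. Even with one, we would be judging partial oxidation from a fraction of a small shift in a broad peak, and the decomposition products need not resemble the starting material.

That same 5d electron offers an easier measurement, because it gives intense visible absorption, whereas the trivalent precursor has mainly weak, narrow f–f bands there. Absorbance at a known concentration should track how much reductant remains.

We should not go ahead as written. We should instead compare the stored lots with freshly made salt by quantitative UV–visible spectroscopy, setting acceptance by the fraction of absorbance retained per weighed mass. Our one precaution is to measure promptly in cold, rigorously dry solvent in sealed cells, since decay in solution could mimic failure in storage. We can be quite confident that the white-line rule would reject good material, while survival in the ampoules remains an open question.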